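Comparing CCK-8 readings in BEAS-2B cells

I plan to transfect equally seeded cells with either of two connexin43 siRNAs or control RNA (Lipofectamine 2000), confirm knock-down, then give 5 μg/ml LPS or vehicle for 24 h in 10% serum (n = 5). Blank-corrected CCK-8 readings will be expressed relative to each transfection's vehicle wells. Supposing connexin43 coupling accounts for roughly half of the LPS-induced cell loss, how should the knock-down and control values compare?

The first thing I would consider is whether the knock-down changes growth by itself, since connexin43 can influence proliferation and Lipofectamine is mildly toxic. That would confuse a comparison of raw absorbances, but you divide each LPS reading by the vehicle reading from the same transfection. If an siRNA lowers cell number or dye reduction per cell by 20%, that factor appears in both readings and cancels. To mislead you, it would have to change density or growth enough to alter sensitivity to LPS, by an amount comparable to half the injury. That is unlikely with a modest growth effect over 24 hours, and a large one would be obvious in your raw vehicle readings. Agreement between the two siRNAs also makes an off-target explanation unlikely.

The other consideration is whether enough coupling is removed. Connexin43 turns over within a few hours, so existing channels disappear quickly once the message is depleted, and siRNA silencing usually lasts several days, which covers your challenge. Residual protein will preserve some coupling, but with a good confirmed knock-down this should trim the protection rather than erase it.

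You should therefore see higher normalised values with both connexin43 siRNAs than with control RNA, lying about halfway between the control value and 100%. For illustration, if LPS reduces the control-RNA wells to 60% of their vehicle reading, the knock-down wells should read about 80% of theirs. If the control falls only to 80%, expect about 90%. Incomplete silencing would put the values somewhat below that midpoint, and they should stay under 100% because the other half of the loss does not depend on coupling.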